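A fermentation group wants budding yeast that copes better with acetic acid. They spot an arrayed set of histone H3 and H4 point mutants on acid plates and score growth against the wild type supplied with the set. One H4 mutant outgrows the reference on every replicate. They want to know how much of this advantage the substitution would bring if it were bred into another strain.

Start from what produces a spot. As rough bookkeeping, ignoring interactions:

Observed difference = substitution effect + ploidy effect + other genetic effects + noise.

Replicate plates shrink only the noise, since they all inherit the same genome. Sequencing the histone gene removes no term. The unwanted terms can have either sign, so even a large advantage could disappear or reverse.

To remove the ploidy term, compare DNA content with known haploids and diploids by flow cytometry before breeding. Mating cannot settle this, because genome doubling preserves mating type. The resulting cross is triploid, divides its chromosomes unevenly, and loses many spores.

To remove the stock's other genetic baggage, integrate the allele at one H3-H4 locus of a fresh haploid, confirm by PCR and sequencing, and cross in the other locus's deletion. An identically built wild type cancels construction effects. Several independent, ploidy-checked isolates guard against new mutations. Then:

Estimated substitution effect = mean growth of rebuilt mutants − mean growth of rebuilt controls.

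Calculate this with and without acid, and require the advantage to segregate with the allele. The estimate applies only to the background tested.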